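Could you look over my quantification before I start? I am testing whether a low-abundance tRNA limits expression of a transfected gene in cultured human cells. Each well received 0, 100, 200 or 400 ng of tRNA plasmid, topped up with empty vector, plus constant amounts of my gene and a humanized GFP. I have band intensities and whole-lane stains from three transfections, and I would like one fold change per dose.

Divide your target by the whole-lane stain, and analyze GFP as a second outcome. For each protein, take band/stain at a given dose and divide it by band/stain at 0 ng. Average your three transfections, since the stain cannot correct for delivery, and measure plasmid uptake if you suspect a trend.

I would hold off on target/GFP because a scarce tRNA can boost an optimized reporter that has almost none of its matching codon. This happens with tRNA-Thr(UGU) and GFP in HEK293 cells. If both of your proteins rose equally, the ratio would erase the effect. Not every scarce tRNA does this, and the evidence is narrow, so test yours by repeating the doses with GFP but no target. Accept GFP as a denominator only if it holds steady with and without the target.

Run unrelated tRNAs in separate wells for specificity, and count all codons for your tRNA's amino acid as possibly responsive. Finally, measure both transcripts against an endogenous reference to see whether protein per mRNA increased.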